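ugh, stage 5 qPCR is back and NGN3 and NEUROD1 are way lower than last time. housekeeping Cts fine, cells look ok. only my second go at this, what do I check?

My first guess is timing. NGN3 is a brief pulse, so harvesting or feeding a day differently can change it a lot. NEUROD1 normally stays up afterwards, though, so both being low suggests induction was late or weak, rather than that you just missed the peak. Cells can look perfectly fine either way.

I'd check in this order:

1. Compare your notes from both runs for harvest day, hours since feeding, stage lengths and seeding density. If this sample was earlier, take another in two days.

2. Rerun old and new cDNA on one plate for NGN3 and NEUROD1, adding CHGA, NKX2.2, PDX1 and NKX6.1 if you have primers. If the old sample has dropped too, replace the primers or master mix, since good housekeeping Cts don't vouch for the other assays.

3. Look at progenitor quality, ideally using stage 4 flow or saved RNA. Low PDX1 and NKX6.1 point to an earlier problem, often starting density or poor endoderm. Next time, look for at least 80% endoderm and roughly 40% or more PDX1/NKX6.1 double positives before continuing.

4. If those markers were good, suspect the stage 5 medium. Recheck the dilutions, especially the ALK5 inhibitor and the gamma secretase inhibitor if your protocol uses one here. High HES1 would support inadequate Notch inhibition. Use fresh aliquots, add them on the day of feeding and protect retinoic acid from light.

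Keep the cells going meanwhile, with freshly made medium. Stain for chromogranin A or C-peptide with NKX6.1 about a week into the next stage. If those look reasonable, carry on. If they're scarce, restart with fresh reagents, ideally alongside someone whose runs are working. If induction stays weak despite plenty of double positives, co-stain them for CDX2 at stage 4. Without BMP inhibition in stages 2 to 4, they can carry an intestinal program that may signal poor endocrine potential.

Next time, collect RNA at the end of stage 4 and every day or two through stage 5, and keep your first run's cDNA as a reference on every plate. With only two runs, you don't yet know which is typical, and this much variation is common while learning.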